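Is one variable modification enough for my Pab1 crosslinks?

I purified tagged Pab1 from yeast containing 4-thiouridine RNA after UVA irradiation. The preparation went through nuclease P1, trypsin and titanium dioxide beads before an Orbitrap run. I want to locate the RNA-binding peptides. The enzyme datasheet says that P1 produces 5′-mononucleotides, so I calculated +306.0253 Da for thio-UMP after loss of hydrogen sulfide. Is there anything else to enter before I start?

Yes, add +385.9916 Da (C9H12N2O11P2), which is your adduct plus HPO₃, and make both cleavable. The datasheet is right, but after TiO₂ a single nucleotide bearing two phosphates can outnumber every other adduct. Neither your current entry nor intact dinucleotides will match it.

Don't substitute protein phosphorylation to make up the mass. This class survives lambda phosphatase, which strips phosphate from proteins, so the extra group appears to sit on the nucleotide. Support comes from just one laboratory, so check how your Pab1 matches divide between the two masses.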